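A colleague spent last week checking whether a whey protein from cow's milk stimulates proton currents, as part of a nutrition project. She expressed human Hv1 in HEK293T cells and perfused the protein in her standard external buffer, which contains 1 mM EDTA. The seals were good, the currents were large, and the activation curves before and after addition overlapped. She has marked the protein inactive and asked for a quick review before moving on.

Most people would first raise the dose, but that is unlikely to help. External EDTA alone shifts Hv1 activation about 40 mV negative in these cells, which can leave an activator nothing to add. She should retest without chelator, comparing buffer, protein, EDTA and both at matched pH. A response confined to chelator-free buffer could reflect either binding or zinc removal. She can distinguish them using the weakly zinc-binding H140A mutant, S3–S4 loop mutants and a FRET assay of association. Until she retests, the protein should be listed as undetermined.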